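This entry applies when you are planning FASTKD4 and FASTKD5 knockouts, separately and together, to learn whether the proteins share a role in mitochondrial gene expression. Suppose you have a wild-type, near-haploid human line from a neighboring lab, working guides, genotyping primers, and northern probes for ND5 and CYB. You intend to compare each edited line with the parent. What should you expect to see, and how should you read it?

Measure all six FASTK family members in the parental stock before you edit it. Wild-type HAP1 cells can have no detectable FASTKD2 mRNA or protein. In such a stock, your singles would lack two members and your double would lack three, despite correct genotypes. Results are not the same in every laboratory, and the cause is unknown, so only your own cells can tell you which state to expect.

Use both RT-PCR and immunoblotting. Load whole-cell and mitochondrial extracts, probe mtHSP70 for loading, and include 143B, which expresses FASTKD2. If that control is also blank, fix the assay first.

If either target is missing, first try another stock or introduce the gene. If only FASTKD2 is missing, try restoring it, or state its absence and confine conclusions about compensation to the other members. It is not known whether the gap changes these knockouts' phenotypes.

Once you have clones, blot the family and related machinery again beside the parent. Levels can go up or down, and cells without FASTKD5 can have less FASTKD3. The two might stabilize each other, but differences between clones could also account for it. Confirm any change by rescue or in a separately derived clone.

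On the northerns, quantify precursors and mature transcripts separately in the parent, both singles and the double. The double can expose combined or dominant effects that neither single shows.

Do not predict translation from those bands. With both genes gone, ND5 synthesis can stay normal even when mature ND5 mRNA is barely detectable. Starve cells of methionine and cysteine for 20 min, add emetine at 100 μg/ml for 5 min, and label for 1 h with 35S-methionine/cysteine at 200 μCi/ml.

Take the genotypes at face value if the parent expresses everything and the untargeted proteins hold steady. Otherwise, move to another background or limit your conclusions to this one.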